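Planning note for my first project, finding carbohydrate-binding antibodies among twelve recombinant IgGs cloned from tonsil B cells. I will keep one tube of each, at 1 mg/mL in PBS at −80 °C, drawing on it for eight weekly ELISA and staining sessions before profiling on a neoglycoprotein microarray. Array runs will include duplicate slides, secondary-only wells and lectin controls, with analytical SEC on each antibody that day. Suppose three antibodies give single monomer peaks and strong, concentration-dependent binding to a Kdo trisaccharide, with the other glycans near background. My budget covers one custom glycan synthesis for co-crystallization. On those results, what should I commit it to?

Your controls dispose of several ordinary explanations. Duplicate slides argue against a stray spotting defect, secondary-only wells exclude the detection reagent, and the quiet neighboring conjugates argue against binding to the carrier protein. Human antibodies to Kdo are also plausible, since tonsils regularly encounter bacterial lipopolysaccharide.

The harder issue is what you will actually put on the array. Each tube will have been frozen and thawed about nine times in PBS without cryoprotectant. As PBS freezes, disodium phosphate crystallizes and the remaining liquid can fall to around pH 4, while protein and salt concentrate against the ice. Acid and interfacial stress can partly unfold IgG, and acid exposure can give some antibodies binding activities they originally lacked. A single SEC peak argues against substantial aggregation, but an altered monomer can elute normally, and traces of aggregate can give disproportionate signal on a multivalent surface.

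You might expect damaged antibodies to stick to everything, so the clean background counts in your favor, especially if it includes other strongly acidic glycans. However, a Kdo trisaccharide carries three closely spaced carboxylates, displayed many times on each carrier, and could be the best ligand on the slide for a newly exposed basic patch. That binding would also be concentration-dependent. Unless the three antibodies are clonally related, their convergence on one glycan adds to the suspicion, because their storage history is something they certainly share. Duplicate slides would simply reproduce the artifact.

I would not commit the synthesis on those results, because there is a real risk that the binding was acquired in the tube. Express the three antibodies again and run them, never frozen, beside the old stocks on the same array. Since you are still planning, you can avoid that detour by setting aside fresh material at 4 °C and freezing the rest in single-use aliquots. Order the Kdo trisaccharide only if unstressed antibody binds it.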